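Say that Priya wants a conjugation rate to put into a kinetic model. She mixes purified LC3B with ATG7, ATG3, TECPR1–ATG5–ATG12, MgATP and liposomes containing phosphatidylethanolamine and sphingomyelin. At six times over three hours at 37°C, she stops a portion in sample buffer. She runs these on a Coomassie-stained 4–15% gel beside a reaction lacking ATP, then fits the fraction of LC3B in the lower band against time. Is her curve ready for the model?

Not yet. In this mixture, ATG7 and ATP generate soluble LC3B that migrates with lipidated LC3B-II and inflates the lower band. Omitting ATP removes both products, so her control cannot reveal it.

Priya should repeat the series alongside reactions lacking ATG3. At each time, she should pellet the liposomes before adding sample buffer, then load equal proportions of pellet and supernatant. Percent lipidation is 100 times the lower pellet band divided by all LC3B in both fractions. She should subtract the matching no-ATG3 percentage and fit those corrected values.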